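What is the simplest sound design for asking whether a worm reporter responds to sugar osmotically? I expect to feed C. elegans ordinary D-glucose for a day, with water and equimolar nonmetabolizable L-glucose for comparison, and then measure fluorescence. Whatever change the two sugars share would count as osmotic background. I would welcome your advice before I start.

Run equimolar sorbitol beside your three conditions, because a shared change need not be osmotic. In the worm's BAG sensory neurons, a day on either glucose at 40 mM lowers a reporter for the insulin-like gene ins-1, yet sorbitol does not. Your reporter may behave differently, so compare each glucose with both water and sorbitol, using confidence intervals.

If all three solutes act alike, confirm osmolarity with an unrelated solute. If only D-glucose acts, keep your original control. If L-glucose differs from both water and sorbitol, use sorbitol as the background instead.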